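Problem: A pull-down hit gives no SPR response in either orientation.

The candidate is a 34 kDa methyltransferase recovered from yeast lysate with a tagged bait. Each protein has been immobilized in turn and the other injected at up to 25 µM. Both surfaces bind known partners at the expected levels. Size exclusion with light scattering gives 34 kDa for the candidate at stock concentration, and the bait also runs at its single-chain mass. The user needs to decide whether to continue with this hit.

Diagnosis: Two negative orientations can mislead when a purified candidate is a noncovalent homodimer or larger assembly. The bait may capture free subunits from lysate through a surface that assembly buries. Such candidates warrant a brief acid pulse on the chip, confirmation that a dimer's immobilized response has halved, and another bait series.

This candidate's solution mass equals the mass of one chain, even in the concentrated stock. It was already monomeric when tested, as was the bait. There is no partner subunit to remove, and an acid pulse would only risk damaging the protein. The ordinary interpretation applies.

Action: Complete the routine review of reference subtraction and confirm that enough protein was immobilized to give a measurable response. The known partners already show that both surfaces are active, and testing both orientations makes obstruction by coupling an unlikely explanation.

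Record that no direct binding was detected up to 25 µM under these conditions, and remove the methyltransferase from the list of direct partners. It may have reached the beads nonspecifically or through another yeast protein. Proceed to the next candidate.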